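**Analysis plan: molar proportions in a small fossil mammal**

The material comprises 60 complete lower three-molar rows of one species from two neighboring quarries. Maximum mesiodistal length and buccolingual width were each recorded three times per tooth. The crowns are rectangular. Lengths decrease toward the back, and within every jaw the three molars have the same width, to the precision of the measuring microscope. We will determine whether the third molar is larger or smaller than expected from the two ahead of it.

Length and area can give opposite verdicts on the inhibitory cascade prediction, M3 = 2M2 − M1, when width changes along the row. This happens because each area ratio equals a length ratio multiplied by a width ratio. In these jaws, all three molars share one width, so the width ratios equal 1 and the area ratios equal the length ratios. Rectangular crowns also give no reason to trace outlines. We will therefore use the ordinary single-measure analysis, based on length.

1. We will average the three readings for each tooth and estimate measurement error from their spread.

2. We will compare M2/M1 and M3/M1 between quarries, and between sexes if these can be identified, before pooling. A coefficient of variation above approximately 15% in either ratio will prompt a check for mixed material.

3. We will calculate D = (M3 − 2M2 + M1)/M1 for each jaw and resample jaws to obtain a 95% bootstrap interval for the mean.

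4. We will fit a reduced major axis regression of M3/M1 on M2/M1 and assess its agreement with a slope of 2 and an intercept of −1.

5. If at least 40–50 rows can be treated as one sample, we will test whether lengths vary as the model requires, with allowance for measurement error:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

6. We will describe the third molar as larger than predicted if the interval for mean D is entirely positive, and smaller if it is entirely negative. An interval spanning zero will be reported as no detectable mean departure.

Because each jaw's common width cancels out of D, the direction we report will hold for crown area as well.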